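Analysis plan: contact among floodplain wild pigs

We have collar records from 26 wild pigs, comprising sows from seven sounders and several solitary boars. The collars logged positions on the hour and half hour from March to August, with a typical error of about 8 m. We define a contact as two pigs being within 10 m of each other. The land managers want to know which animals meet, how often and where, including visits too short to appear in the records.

We will fit a continuous-time movement model to each pig and predict positions on a common one-minute grid. Each 30-minute window will count once if any minute shows contact, making daily rates comparable with raw rates.

Even this generous rule can lose contacts. Separately smoothed tracks need not pass through the fixes, and shifts of a few metres can separate sows recorded together. Those shifts persist across successive minutes. Sounder-mates have so many contacts to lose that losses can outweigh gains.

Our primary check will therefore compare raw and interpolated rates for every pair. We will tally pairs gained, lost, increased and decreased, within and between sounders. We will also compare track displacements with the threshold and inspect predicted separations at each raw contact.

Predictions will identify rare links and their locations. Wherever they erase contacts within a sounder, we will report both rates.

We will repeat the analysis at 5 and 15 m and with alternative fits. Accuracy for cohesive groups is unestablished, so we will thin simulated sounder tracks to measure missed and false contacts.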